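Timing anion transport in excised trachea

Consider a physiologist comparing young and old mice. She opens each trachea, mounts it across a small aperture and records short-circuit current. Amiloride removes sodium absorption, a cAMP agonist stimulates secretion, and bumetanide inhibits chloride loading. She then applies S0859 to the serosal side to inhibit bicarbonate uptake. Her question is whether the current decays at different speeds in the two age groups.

An exponential fitted from the time of application assumes that the drug only lowers current. Yet S0859 can first raise it. In human bronchial cultures this small transient persists under CFTR block and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels, though only on sparse pharmacological evidence. Mouse trachea can show a transient too. It masks early inhibition, so unequal transients could pass for an effect of age on speed.

The first task is to observe it separately. Matched tissues of each age receive amiloride, CFTRinh-172, the agonist and bumetanide, and then S0859 or vehicle. Note the height and length of the rise and the level at which current settles. If drug and vehicle look alike, no adjustment is needed.

Next, seek the lowest apical CaCCinh-A01 concentration and preincubation time that remove the transient while sparing cAMP-stimulated current. In mouse trachea either check may fail, since the blocker can suppress the cAMP response and a transient can persist at 30 µM. If so, leave it out.

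In the test tissues, wait for a steady current after bumetanide, apply S0859, follow the decline to its plateau, and finish with CFTRinh-172 to define zero CFTR current. Then fit

I(t) = I∞ + A·exp(−t/τ),

where I∞ is the plateau and A the decaying amplitude. Begin after mixing if the transient was suppressed, and otherwise after its measured duration.

Subtracting the baseline-corrected control is permissible only when that control returns to baseline, and is approximate because CFTR block alters the chloride driving force. In mouse trachea S0859 can lower current even after the cAMP response is blocked. Subtracting such a fall would discard real inhibition, so exclusion is the safer choice.

These procedures have not been validated for kinetics. Check that τ withstands a later start and agrees across usable methods, and call it apparent, because it includes drug penetration. When the transient covers most of the decline, compare the ages by plateau inhibition only.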